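**Study guide: what happened before the measurement?**

A hasty reader would call a retinal cell stable if its flash responses in darkness matched at both ends of a recording. Yet intervening light probably weakens a circuit that suppresses those responses, so the later ones can read high and conceal a decline.

Likewise, seedlings recorded in identical darkness show weaker, later daily rhythms if they have first spent extra days in small assay wells. Nobody knows why. In both cases, a fixed test reports partly on the conditions that preceded it.

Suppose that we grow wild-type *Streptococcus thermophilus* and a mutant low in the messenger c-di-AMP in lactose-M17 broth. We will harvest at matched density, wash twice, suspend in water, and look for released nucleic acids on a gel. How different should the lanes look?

| Part | Retina | Seedlings | Bacteria |
|---|---|---|---|
| Earlier condition | Light | Days in wells | Growth broth |
| Fixed test | Flash in darkness | Recording in darkness | Water shock |
| Possible misreading | Cell is stable | Rhythm is inherently weak | Mutant is sturdy |

The lanes may look alike even if the mutant has a defect. That direction comes from a relative, *Lactococcus lactis*, where growth in glucose-M17, heart infusion or added salt can mask low-c-di-AMP lysis, while unsalted glucose-yeast extract broth (GY) reveals it. Matching histories, as one would for seedlings, is therefore insufficient: the shared broth may itself protect.

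For *S. thermophilus* this remains a suspicion. Keep M17 for starters, then pilot both strains in M17 and unsalted GY, provided they grow, and shock them together at OD600 0.5. Include GY with 0.05–0.2 M NaCl only as a rescue control. If masking occurs, the mutant's excess release should be clearest after unsalted GY.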